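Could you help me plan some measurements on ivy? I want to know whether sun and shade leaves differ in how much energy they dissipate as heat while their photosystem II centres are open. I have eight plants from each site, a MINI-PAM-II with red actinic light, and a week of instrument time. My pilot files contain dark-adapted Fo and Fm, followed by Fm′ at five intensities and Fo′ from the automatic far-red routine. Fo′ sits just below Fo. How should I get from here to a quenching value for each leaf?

Calibrate the far-red routine on an inert fluorescent standard before interpreting any Fo′. Built-in far-red can slightly brighten the measuring light, raising the signal without any change in the leaf. Your gap between Fo and Fo′ is so small that an error of a couple of percent could hide a quarter or more of the non-photochemical quenching (NPQ).

1. At your experimental settings, read the standard with far-red on and off, and calculate g = on/off. Check a non-fluorescent blank for additive offsets. Ivy cannot serve as the standard, because far-red changes how many of its centres are closed.

2. Measure dark-adapted Fo and Fm. After each red-light step, record Fo′ during about ten seconds of far-red, then F′ just before a saturating pulse and Fm′ during it. Finish with pulses every 30 seconds through five minutes of recovery.

3. Divide every reading made under far-red by g, unless the standard showed no effect.

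4. Subtract a constant photosystem I signal from all readings, since leaving it in also lowers NPQ. Measure it for your detection band, or try several values around 30% of Fo.

5. Calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1. Dropping Fm/Fo makes the open value at least fivefold too small in healthy leaves.

6. Regress Fm/F′ − 1 on NPQclosed. Centres must be almost fully and equally open, so omit readings under actinic light. Fit each leaf separately, because photoinhibition and state transitions can shift the intercept from its expected value of Fm/Fo − 1.

7. Compare the slope with your direct NPQopen/NPQclosed ratio. They should agree. Quenching can relax during reopening, but F′ precedes Fm′ by less than a second, so relaxation cannot explain a slope below one.

Compare sun and shade plants once these estimates agree, and check that any difference survives your range of photosystem I values.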